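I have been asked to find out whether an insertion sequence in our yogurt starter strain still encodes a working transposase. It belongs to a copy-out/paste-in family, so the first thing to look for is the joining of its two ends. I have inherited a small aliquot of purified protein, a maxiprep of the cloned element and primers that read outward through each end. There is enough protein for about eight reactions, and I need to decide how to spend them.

Most people would put the maxiprep straight into a magnesium and temperature screen. I could lose every reaction that way, since supercoiled donor can leave an active transposase without detectable junctions, even if supercoiling helps its later integration step. I will therefore test DNA shape first. Before any protein goes in, I will open the plasmid at one backbone site, away from the ends and their flanks. That will be my main substrate, and matched uncut plasmid will show whether this thinly documented effect applies to my enzyme.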